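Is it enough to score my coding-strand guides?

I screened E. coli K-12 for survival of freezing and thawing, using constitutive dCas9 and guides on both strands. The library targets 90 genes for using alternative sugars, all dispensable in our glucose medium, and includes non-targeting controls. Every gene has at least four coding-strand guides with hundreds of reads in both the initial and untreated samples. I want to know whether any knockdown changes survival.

Scoring only coding-strand guides is standard, and its weakness is that it misses dosage-sensitive genes, such as ribosomal genes, whose strong guides disappear before treatment. For those, the milder template-strand guides carry the phenotype.

Your targets are dispensable and their strong guides are all well represented, so go ahead. Using frequencies, average log2(frozen/untreated) over each gene's coding-strand guides. Compare those guides with the non-targeting controls by a Mann-Whitney test, and correct for multiple testing. Your template-strand guides should be nearly neutral and can stay out of the scores.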